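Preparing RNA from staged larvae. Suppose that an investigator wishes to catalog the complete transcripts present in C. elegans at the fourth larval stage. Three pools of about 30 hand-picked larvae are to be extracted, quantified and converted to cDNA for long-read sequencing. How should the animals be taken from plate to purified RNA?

Chill the larvae, undigested, in RNAlater on dry ice. This replaces heated lysis in detergent and proteinase K, which yields a similar quantity of RNA but leaves it degraded, a loss that quantification cannot detect. Use 30 µL of RNAlater per pool in a precooled tube containing a steel bead. After 15 minutes, give the tube 2 minutes at room temperature, add 600 µL of RLT buffer, and bead-mill for 4 minutes at 50 Hz. Centrifuge, mix the supernatant with one volume of 70% ethanol, and purify it on a column for cDNA synthesis.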